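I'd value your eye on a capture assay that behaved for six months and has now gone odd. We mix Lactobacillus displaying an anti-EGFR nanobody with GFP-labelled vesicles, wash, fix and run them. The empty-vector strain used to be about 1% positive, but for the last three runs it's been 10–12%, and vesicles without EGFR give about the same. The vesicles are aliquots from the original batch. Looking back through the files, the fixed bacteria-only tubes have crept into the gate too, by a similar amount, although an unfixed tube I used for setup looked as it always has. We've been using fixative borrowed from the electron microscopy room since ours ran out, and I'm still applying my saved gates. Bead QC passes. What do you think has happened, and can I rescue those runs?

The borrowed fixative almost certainly contains glutaraldehyde, which makes cells fluoresce in the GFP channel. That explains why fixed bacteria shift without vesicles while unfixed ones don't.

1. Check the label, then compare bacteria unfixed, in borrowed fixative and in fresh 2% methanol-free formaldehyde for 15 minutes. Use the formaldehyde from now on.
2. Regate each affected run on its own fixed bacteria-only tube, allowing 1% positive. Plotting GFP against a spare yellow or orange channel helps, because autofluorescence runs diagonally.
3. Subtract each strain's fixed background median, and check that the empty-vector and EGFR-negative controls return to baseline.

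If they do and your positives still separate, the runs are usable as flagged within-run comparisons. Dim binding may be lost, so repeat anything borderline or destined for a figure.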